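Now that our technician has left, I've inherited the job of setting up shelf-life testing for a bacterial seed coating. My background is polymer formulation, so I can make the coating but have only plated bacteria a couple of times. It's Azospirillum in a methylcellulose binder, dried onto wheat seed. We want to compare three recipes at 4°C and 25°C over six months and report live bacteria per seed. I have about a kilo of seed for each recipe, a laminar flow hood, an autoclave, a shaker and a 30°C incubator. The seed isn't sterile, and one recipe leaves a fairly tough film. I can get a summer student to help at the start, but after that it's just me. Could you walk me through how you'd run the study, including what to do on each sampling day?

I'd wash bacteria off the seed and count colonies at days 0, 7 and 14, then monthly. Have the student pack three sealed 10 g sachets per recipe, temperature and date, plus spares, ideally from separate coating runs. Dry everything equally, since moisture strongly affects survival.

Practise first using Congo red RC agar, where Azospirillum forms small scarlet colonies. Plate your pure strain and uncoated seed to learn the difference. Compare recovery from freshly coated seed after 15, 30 and 60 minutes of shaking, because an undissolved film looks like poor survival. Methylcellulose dissolves better cold, so try a cold presoak for the tough recipe, then sterile glass beads if needed. Use one method throughout.

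On each sampling day, let sachets reach room temperature before opening. Shake ten seeds from each in 10 mL sterile saline with 0.01% Tween 80. In the hood, make four serial tenfold dilutions (100 µL into 900 µL), changing tips each time. Spread 100 µL of each, plus undiluted wash and an uncoated control. Later, three dilutions will do, about 54 plates.

Incubate at 30°C for four days and mark the colonies. Dried cells may recover at different speeds across recipes and storage times, so an early count could mistake slow recovery for death. To check, keep incubating the plates, loosely bagged, until two days pass without new Azospirillum colonies. Where waiting adds nothing, four days is enough.

Use plates with 30 to 300 final colonies. Live count (CFU) per seed is colonies times dilution factor times ten. Plot log CFU against time, reporting blank undiluted plates as below ten per seed.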